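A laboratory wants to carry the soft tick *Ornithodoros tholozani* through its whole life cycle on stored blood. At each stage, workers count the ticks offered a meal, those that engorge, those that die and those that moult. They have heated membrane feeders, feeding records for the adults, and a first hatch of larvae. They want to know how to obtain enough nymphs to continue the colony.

The number of nymphs equals the larvae offered blood, times the fraction that engorge, times the fraction of those that moult. On a membrane, engorgement first requires attachment, and these larvae appear too small to attach. If that step fails, the whole product approaches zero, however good the blood is.

The remedy must therefore remove the need to attach. Because the larvae survive in blood and drink while immersed, the membrane can be left out altogether.

Take larvae 14–32 days after hatching and put five into 100 µL of heparinized bovine blood in a 1.5 mL conical tube. The blood should be at most a week old and PCR-negative for *Borrelia*. Leave the tube overnight in a 35°C water bath. Remove the blood, wash the larvae three times with phosphate-buffered saline, and dry them on tissue. Keep each engorged larva in its own ventilated tube, in darkness at 25°C and 80% relative humidity.

This reasoning does not give the best duration, which remains unknown. Begin with a few tubes, log the hours, and expand once nymphs appear.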